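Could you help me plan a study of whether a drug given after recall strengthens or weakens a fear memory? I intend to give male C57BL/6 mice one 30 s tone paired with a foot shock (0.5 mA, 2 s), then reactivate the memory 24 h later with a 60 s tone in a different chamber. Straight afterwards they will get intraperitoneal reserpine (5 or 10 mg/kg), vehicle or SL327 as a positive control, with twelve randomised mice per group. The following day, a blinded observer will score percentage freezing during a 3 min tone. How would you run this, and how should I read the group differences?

The detail that matters is testing only a day after reserpine. It irreversibly blocks the vesicular monoamine transporter, and recovery takes days to weeks. At 5 or 10 mg/kg, your mice will very probably still be markedly immobile, with drooping eyelids and low body temperature.

Freezing is scored as the absence of movement, so these animals will probably score high whatever they remember. That would look like a strengthened memory and could completely hide a weakened one. Blinding cannot separate the two, and subtracting pre-tone freezing will fail if the baseline is already near the ceiling. SL327 may reduce freezing as intended, but that would not validate the reserpine comparison.

I would first pilot much lower doses in unconditioned mice, following locomotion, temperature and weight, with warmth, softened food and humane endpoints. Schedule the memory test for when movement has returned to control levels, which may take one to several weeks, and use that delay for every group. Keep your randomisation and blinding, record freezing during reactivation and before the test tone, and add reserpine and vehicle groups that receive no reactivation. If your question is mainly about noradrenaline, short-acting propranolol would suit the next-day test better.

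Once baseline movement is normal, less tone freezing only in reactivated, drug-treated mice would support impaired reconsolidation, and more would support strengthening. On the present schedule, increased freezing would not tell you what happened to the memory.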